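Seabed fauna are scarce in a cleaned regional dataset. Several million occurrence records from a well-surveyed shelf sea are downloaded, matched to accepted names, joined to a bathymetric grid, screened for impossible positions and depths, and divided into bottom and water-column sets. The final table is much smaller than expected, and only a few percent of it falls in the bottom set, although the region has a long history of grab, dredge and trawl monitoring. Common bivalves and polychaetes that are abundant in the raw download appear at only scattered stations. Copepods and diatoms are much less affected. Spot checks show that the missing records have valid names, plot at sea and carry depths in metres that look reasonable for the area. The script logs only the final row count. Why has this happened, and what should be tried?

The likeliest cause is a depth screen that rejects anything deeper than the gridded seabed, with little or no tolerance. A grid cell gives an average depth, so ordinary differences from relief, tide and position can put half or more of good bottom samples slightly below it. Plankton are mostly sampled well above the bed and pass. In shelf data this can remove about half of all records with a depth, though the loss varies and may be much smaller in yours, so measure it.

The split may compound this. If a bottom record must match the grid almost exactly, many survivors will be labelled as water column. Look for the missing bivalves and polychaetes in that set. Less likely, the script drops rows with a blank depth field, such as grabs with only a minimum or maximum depth, or removes duplicates on too few fields. Use whichever depth is present, and deduplicate on occurrence identifiers.

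To tell these apart, rerun a subset containing one common bivalve, one polychaete and one copepod, logging counts after every step and saving rejected rows with a reason. Plot recorded depth minus grid depth, with both positive downwards, since GEBCO stores depths as negative elevations. Rejects clustered just above zero point to the missing tolerance. A consistent offset suggests a datum difference, while differences near twice the water depth indicate a sign error.

Run and report two depth checks separately, so that gross errors are not confused with grid mismatch. First exclude records reported deeper than a contour such as 500 m but located on its shallow side, which should remove very few. Then compare with the grid cell. As a starting point, allow 10 m or 10% of the water depth, whichever is greater, and adjust this to cover the spread in a trusted grab survey. Flag records beyond it and keep the collector's depth. Near coasts and steep slopes, compare against the depth range of neighbouring cells or use a finer grid.

Then assign the bottom set by gear where it is recorded, and otherwise by WoRMS functional group and life stage, so that planktonic larvae stay in the water column. Use proximity to the bed only as a last resort. If the grid remains troublesome, exempt known grab, dredge and bottom trawl surveys from the grid cell check. Finally, check that the common species reappear across the monitoring stations.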